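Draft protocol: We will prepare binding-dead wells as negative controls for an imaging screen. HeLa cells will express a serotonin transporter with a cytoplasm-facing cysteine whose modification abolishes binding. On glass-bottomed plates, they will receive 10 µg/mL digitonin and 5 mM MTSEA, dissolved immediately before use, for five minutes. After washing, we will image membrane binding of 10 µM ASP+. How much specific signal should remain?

Comments: Hydrolysis of the MTSEA is the obvious concern, but dissolving it at the last moment takes care of that.

More important is that a reagent added outside must act behind a barrier. Whatever it fails to reach stays unchanged and looks resistant. Coarse cellulose powders, for instance, can yield too little glucose after the customary hour in acid, probably because the acid soaks slowly into their packed particles.

Here the barrier is a lightly permeabilised plasma membrane. Expect more than half the binding to remain, so your negative controls would be bright and the screen's working range badly compressed.

That remainder would reflect insufficient permeabilisation. MTSEA is nominally permeant, but even 5 mM does not ensure complete modification, so establish access before preparing plates.

1. Cross digitonin doses from zero to beyond 25 µg/mL with five-minute MTSEA treatments from 1 µM to 5 mM.
2. Wash and image membrane ASP+, subtracting the signal left with 10 µM fluoxetine.
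3. Normalise to MTSEA-free cells at each digitonin dose, and confirm that those cells retain clear membrane binding.
4. Adopt the lowest dose giving maximal inhibition, probably near 25 µg/mL.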